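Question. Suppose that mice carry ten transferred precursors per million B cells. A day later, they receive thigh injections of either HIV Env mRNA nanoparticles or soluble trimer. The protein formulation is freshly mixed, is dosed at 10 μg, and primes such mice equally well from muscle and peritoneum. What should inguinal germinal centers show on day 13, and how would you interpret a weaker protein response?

Model answer. One delivery method is being applied to two kinds of material. Such uniformity distorts a comparison when it holds one candidate well below what it could achieve otherwise. Apex trimer in Sigma adjuvant is an example, looking nearly inactive intramuscularly despite priming intraperitoneally.

That distortion requires the protein's performance to depend on the route, and this formulation does equally well by both. Moving it to the peritoneum would uncover nothing, so the matched design stands.

Expect antigen-specific donor cells in both groups, and report them as a percentage of germinal center B cells. A reproducibly lower protein value means that this regimen recruits less well at this dose and time.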